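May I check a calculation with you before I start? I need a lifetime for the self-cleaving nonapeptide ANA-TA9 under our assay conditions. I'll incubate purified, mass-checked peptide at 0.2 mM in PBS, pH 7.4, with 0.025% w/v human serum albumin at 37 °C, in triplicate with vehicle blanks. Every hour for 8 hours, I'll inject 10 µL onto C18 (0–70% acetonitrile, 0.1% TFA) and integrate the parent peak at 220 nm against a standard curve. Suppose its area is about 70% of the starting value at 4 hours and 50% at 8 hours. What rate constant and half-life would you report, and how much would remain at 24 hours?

That looks first order, since 0.70 squared is 0.49, so about the same fraction disappears in each four-hour interval. The 4-hour point gives k = −ln(0.70)/4 = 0.089 per hour, and the 8-hour point gives 0.087 per hour.

Could albumin be cleaved too, and its fragments confuse the chromatogram? You're integrating only the parent, so a fragment would have to co-elute with it in quantity. Albumin at 0.25 mg/mL is roughly 4 µM, against 200 µM peptide. Even complete release of a similar-sized fragment at exactly that retention time would add only about 2% of the starting area. Peaks elsewhere never enter the calculation, so albumin fragments are very unlikely to shift your estimate appreciably.

The simple reading holds. Fit the logarithm of concentration against time for each replicate to get your uncertainty, and report **an observed rate constant of about 0.087 per hour and a half-life of about 8 hours** (mean lifetime 11.5 hours). If the same kinetics continue, 24 hours is three half-lives, leaving **about 12.5%, or 25 µM**.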